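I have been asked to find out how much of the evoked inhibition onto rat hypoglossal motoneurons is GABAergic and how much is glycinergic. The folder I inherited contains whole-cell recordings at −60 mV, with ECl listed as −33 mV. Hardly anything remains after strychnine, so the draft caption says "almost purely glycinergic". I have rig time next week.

Could that small remainder just mean little driving force? Even in dialysed cells, these components can reverse 10–15 mV apart and up to roughly 30 mV below calculated ECl, which could put GABA's reversal right at our holding potential. Reports disagree, so I need my own zero crossings.

In every cell, I'll evoke responses from −105 to +15 mV before and after strychnine, confirming that gabazine abolishes the remainder. After correcting voltages for junction potential and series resistance, I'll subtract the curves to isolate glycine, then compare the two components' slopes at −60 mV.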